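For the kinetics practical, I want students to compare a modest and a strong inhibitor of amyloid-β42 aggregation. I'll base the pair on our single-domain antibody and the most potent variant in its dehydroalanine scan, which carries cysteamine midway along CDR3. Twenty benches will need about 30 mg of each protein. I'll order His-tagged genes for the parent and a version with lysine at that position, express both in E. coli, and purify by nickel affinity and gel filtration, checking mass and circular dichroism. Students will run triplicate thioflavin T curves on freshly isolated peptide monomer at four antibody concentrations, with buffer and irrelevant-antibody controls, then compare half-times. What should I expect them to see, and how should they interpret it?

The contrast I want depends on a protein that the scan never tested. Cysteamine adds to dehydroalanine to give thialysine, which resembles lysine in reach and charge, so the substitution is reasonable. Its sulfur alters the geometry slightly and lowers the amine's pKa, although both side chains should be mostly protonated in the assay. My larger worry is stereochemistry. The addition usually gives a mixture of D and L residues, whereas E. coli will install only L-lysine. A D residue midway along CDR3 could reshape the loop, and if that form supplied the extra potency, my lysine version might be no better than the parent. I can't tell which form was responsible, and correct masses and normal circular dichroism would not settle it.

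Stray seeds and nonspecific inhibition concern me less, because fresh monomer and the irrelevant antibody address them. Variation between benches should be manageable if students divide each half-time by their own buffer value.

They should see sigmoidal curves that the parent delays modestly as its concentration rises. A longer lag with similar steepness would suggest slower primary nucleation, and a shallower rise would suggest effects on secondary nucleation or elongation, but half-times alone cannot establish mechanism. Overlapping results for the two antibodies would mean that lysine fails to reproduce the gain, without showing that the scan was wrong.

Before making 30 mg of each, I'll purify small batches and compare them at the four class concentrations. If their half-times separate well beyond replicate scatter, I'll scale up and teach them as the modest and strong pair. Otherwise, I'll use low and high doses of the parent to show weaker and stronger inhibition. Until then, the handout won't promise that the lysine variant wins.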